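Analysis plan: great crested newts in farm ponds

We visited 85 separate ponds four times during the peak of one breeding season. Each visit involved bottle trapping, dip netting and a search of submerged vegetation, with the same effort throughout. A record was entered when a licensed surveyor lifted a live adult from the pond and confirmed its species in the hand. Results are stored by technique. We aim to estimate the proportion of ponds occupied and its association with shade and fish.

We will pool the three techniques into one detection per visit and fit a standard single-season occupancy model. Separate false detection rates and graded observations would be needed if an empty site could yield a positive, as happens when old droppings are judged fresh or distant calls are assigned to a plot. Here every record is a living adult, taken from that pond and identified in the hand. All detections already confirm occupancy, leaving only missed animals to account for.

Each pond will have a state z ~ Bernoulli(ψ), with logit(ψ) depending on shade and fish. Visit results will follow y ~ Bernoulli(z·p), where p is the chance that at least one technique finds a newt in an occupied pond. Equal effort makes the pooled visits comparable, although we will let p vary with date.

We assume that occupancy stays constant over the survey period. We will assess fit by comparing observed and simulated detection histories, then report occupancy, detection and both habitat effects with 95% intervals.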